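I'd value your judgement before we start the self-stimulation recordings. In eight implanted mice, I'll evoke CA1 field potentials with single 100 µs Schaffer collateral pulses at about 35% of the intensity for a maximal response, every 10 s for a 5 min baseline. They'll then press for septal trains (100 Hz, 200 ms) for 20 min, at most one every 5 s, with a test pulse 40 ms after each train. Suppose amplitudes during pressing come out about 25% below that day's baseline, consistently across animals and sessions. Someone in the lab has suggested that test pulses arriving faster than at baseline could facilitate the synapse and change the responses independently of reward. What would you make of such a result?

Let's put the two intervals on the board. At baseline we give a pulse every 10 s, and during pressing we give one every 5 s at the fastest. Facilitation at Schaffer collateral synapses decays over tens to hundreds of milliseconds, so essentially none survives 5 s. It would also make the responses larger, whereas ours shrink. Could the faster rate depress them instead? Perhaps by a few percent, as a rough estimate, but weak single pulses at no more than 0.2 Hz are very unlikely to cost us 25%.

Now let's draw the other interval, the 40 ms between train and test pulse. Every pressing response follows about twenty septal pulses, and no baseline response does. Septal stimulation recruits cholinergic and GABAergic pathways that can alter transmitter release, local inhibition and postsynaptic conductance on this timescale. That could readily supply the whole decrease. It would be a real physiological effect, and might be part of how the reward acts, but it could also occur whether or not the mouse earned or valued the train.

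We are also comparing different behavioural states. CA1 field responses vary with movement and theta, so active pressing could contribute some of the drop. We can gauge that by comparing against baseline sweeps with similar activity.

So we would read the result as a real reduction in the evoked CA1 response just after self-delivered septal trains, and we can set the facilitation explanation aside. The recordings can go ahead as planned. Replaying the test pulse timings without trains should give a nearly flat response and settle your colleague's point. Before attributing the decrease to reward itself, we would compare it with passively delivered trains and with test pulses after unrewarded presses, remembering that passive trains can still be rewarding.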